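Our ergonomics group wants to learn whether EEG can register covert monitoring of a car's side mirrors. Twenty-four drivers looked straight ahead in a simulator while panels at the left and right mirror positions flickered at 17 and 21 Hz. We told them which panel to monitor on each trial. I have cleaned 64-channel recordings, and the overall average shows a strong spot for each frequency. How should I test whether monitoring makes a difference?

Compare monitored with ignored trials over the entire scalp, using a cluster-based permutation test. Restricting analysis to your strong spots assumes that attention merely multiplies a fixed pattern, even when the spots come from the overall average. A panel's response can peak over the opposite hemisphere while its modulation appears on the panel's own side. How often this happens is uncertain, so keep both sides in play.

Skip 0.5 seconds after flicker onset and Fourier transform detrended segments lasting a whole number of seconds. With F denoting trial coefficients, map evoked power as |mean(F)|² and phase coherence as |mean(F/|F|)|. Take monitored minus ignored for every driver, panel and measure.

Join neighbouring electrodes, including across the midline, whose paired t-values share a sign and pass p < .05. Total each cluster's t-values. Build a null distribution from the largest absolute total in each of at least 1,000 random sign flips of drivers' complete maps. Absolute totals above its 95th percentile are significant, subject to correction across panels and measures. Then view the difference beside both condition maps to see whether it matches your strong spots.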